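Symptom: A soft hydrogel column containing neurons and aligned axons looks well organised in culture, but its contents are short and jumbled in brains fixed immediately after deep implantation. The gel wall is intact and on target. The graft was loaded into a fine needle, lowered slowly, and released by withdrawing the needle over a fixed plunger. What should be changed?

Suspect the descent. Brain can enter even a 420 µm bore and crush the graft lengthwise before release. Loading flush with the tip merely makes the graft bear that load.

Cover the loaded needle with sterile, close-fitting polyurethane tubing, heat-sealed at one end. Beforehand, trim the seal to 0.5 mm, slit it three times lengthwise, and test the design in gel. At depth, clamp the needle, pull the sheath up until it tears, then withdraw both over the stationary plunger. Evidence is limited, so confirm the fix in immediately collected brains.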